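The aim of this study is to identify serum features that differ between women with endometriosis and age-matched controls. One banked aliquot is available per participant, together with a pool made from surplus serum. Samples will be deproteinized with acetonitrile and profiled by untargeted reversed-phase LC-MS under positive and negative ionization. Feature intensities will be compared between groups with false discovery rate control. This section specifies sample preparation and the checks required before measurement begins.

Serum will be adjusted to 1% (v/v) formic acid before solvent is added. Precipitation without this step can yield weaker, more variable signals, possibly because hydrophobic metabolites stay bound to protein. Lower concentrations are insufficient, and acidification of finished extracts does not restore intensity.

Acid volume equals sample volume divided by (stock percentage − 1), so 63 µL of serum will receive 7 µL of 10% stock. Tubes will be vortexed for 30 seconds and held on ice for a short, uniform interval. After mixing with 280 µL of cold acetonitrile, they will be chilled for 30 minutes and centrifuged at 16,000 × g for 15 minutes at 4 °C. Blanks and pooled controls will be handled identically.

Because supporting evidence is limited, at least five pool replicates will first be extracted with pretreatment and five without. We anticipate stronger signals in both polarities and improved reproducibility principally in positive mode. Adoption requires higher intensity, more features with coefficients of variation (100 × standard deviation / mean) below 30% and 5%, and preservation of priority analytes, since some amino acids can lose signal. Total feature count will not be a criterion. A single preparation will then apply to all participants.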